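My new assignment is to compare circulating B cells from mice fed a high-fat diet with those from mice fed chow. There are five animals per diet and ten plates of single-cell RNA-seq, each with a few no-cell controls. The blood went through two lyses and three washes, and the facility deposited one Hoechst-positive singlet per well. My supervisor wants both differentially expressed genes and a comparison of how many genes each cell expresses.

Ordinarily I would filter on depth and gene count, drop a few odd wells and test diet, but that assumes each passing well holds only a B cell. Hoechst cannot reveal an accompanying red cell or reticulocyte, since neither has a nucleus, and the B cell provides enough genes to pass. Even after this much cleaning, I should be ready for globin in roughly 40% of wells, sometimes in very large amounts. It takes reads from other transcripts, which threatens both of my supervisor's questions.

I will start by calculating log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt and averaging the four values in each well. Another column will hold globin counts over total counts.

Then I will make histograms of the average and of each gene. A peak near zero followed by higher peaks, with all four genes rising together, would suggest co-sorted red cells. A uniform level that also appears in the no-cell controls would suggest ambient RNA. My tier boundaries will go in the valleys I actually see, because depth and scaling move the peaks. If the distribution has no valleys, I will use the score unbinned.

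Any well with a clear B-cell identity and adequate non-globin depth stays. Globin does not make the sorted cell erythroid, and I cannot afford to lose such a large share of the data.

The step that matters most is putting tier beside diet in both models, the one for expression and the one for detected genes, with mice as the replicates.

Afterwards I will count tiers per mouse, plate and diet, and colour the clusters by tier. The expected frequency rests on little evidence and the gain from adjustment is unmeasured, so I will report our rate and check that diet effects hold in globin-free wells. I will treat tiers as categories, since they could reflect red-cell maturity as well as number.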